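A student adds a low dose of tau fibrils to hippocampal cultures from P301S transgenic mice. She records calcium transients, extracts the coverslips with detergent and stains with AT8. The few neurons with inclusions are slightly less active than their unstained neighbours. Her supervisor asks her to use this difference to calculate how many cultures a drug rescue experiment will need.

**1. Why might this difference mislead her calculation?**

Extraction can hide widespread, seed-induced AT8 staining. If half the neighbours are equally impaired, the difference halves, roughly quadrupling the calculated sample size.

**2. Which comparison must come first?**

She should compare the neighbours' activity with that of unseeded P301S cultures.

**3. How should she classify cells?**

Evidence is thin and labs disagree, so she should pilot AT8 without extraction. If it separates seeded from unseeded cultures, she should omit extraction and score diffuse or punctate early pathology separately. If both stain strongly, she should score only inclusions, using MC1, pFTAA or extraction.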